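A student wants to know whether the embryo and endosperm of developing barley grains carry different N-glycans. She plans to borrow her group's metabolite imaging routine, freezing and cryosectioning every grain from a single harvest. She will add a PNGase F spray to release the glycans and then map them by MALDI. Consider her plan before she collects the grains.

**1. Which choice puts the harvest most at risk?**

Cutting everything unfixed is the main risk. Fresh-frozen soybean nodules produce no identifiable N-glycans in this kind of imaging, although the same organ produces dozens once formalin-fixed and paraffin-embedded. Barley could share the problem, and success with metabolites does not exclude it.

**2. What should her starting procedure be?**

She should fix grains for 24 hours in 10% formalin, embed them in paraffin, section, dewax and rehydrate. After 30 minutes of steaming in citraconic buffer near pH 3, she should desiccate the slides without passing them into water, then digest with PNGase H+. This enzyme and drying step together reveal more kinds of glycan than conventional PNGase F processing.

**3. How should she settle the preparation for barley?**

Findings are mixed across laboratories, and a grain is not a nodule, so she should image matched frozen and embedded sections from spare grains with one enzyme batch. She should embed the harvest unless frozen sections match paraffin in both the number and the localization of glycans.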